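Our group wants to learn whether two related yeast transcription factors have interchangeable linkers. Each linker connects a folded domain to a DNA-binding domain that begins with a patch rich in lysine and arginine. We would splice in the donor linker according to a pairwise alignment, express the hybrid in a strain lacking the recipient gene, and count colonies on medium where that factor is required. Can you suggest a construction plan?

Define the basic patches before you define the linkers. If the donor's patch is longer, a pairwise alignment can label some of it as linker, and you would alter two features together. This is known to matter in mouse fibroblast reprogramming, where one imported arginine turns a partly active Oct4 chimera with the Oct6 linker into an essentially inactive one. That doesn't predict how your yeast proteins will respond, but a clean boundary costs nothing.

1. From structural models, place the first junction after the upstream domain's final equivalent residue.
2. Outline each entire patch, even where it precedes the formal domain boundary.
3. Make the patches line up at both ends, inserting any necessary gap within the shorter.
4. Leave all of the donor's patch behind and keep all of the recipient's, without correcting the overall length.
5. Inspect both finished junctions for lost or added patch residues.

If this design differs from your original by a residue, test both beside wild type at similar protein levels. Assign to the linker only the growth defect they share.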